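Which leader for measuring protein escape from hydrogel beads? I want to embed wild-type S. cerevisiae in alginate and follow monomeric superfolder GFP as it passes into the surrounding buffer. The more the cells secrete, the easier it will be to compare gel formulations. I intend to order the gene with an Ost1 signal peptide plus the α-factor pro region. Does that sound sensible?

Best answer: Drop the pro region, which reduces secretion of this GFP when placed behind Ost1. Its main benefit is entry into the endoplasmic reticulum, and Ost1 manages that unaided, as you would expect if it feeds the chain in before folding starts. Not every lab gets the same ranking, so blot medium and cells from copy-matched clones carrying Ost1 alone, your design and the full α-factor leader, checking amount and size. Should GFP collect in vacuoles, remove Vps10 domain 1. Embed the direct-fusion strain unless another beats it on that blot.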